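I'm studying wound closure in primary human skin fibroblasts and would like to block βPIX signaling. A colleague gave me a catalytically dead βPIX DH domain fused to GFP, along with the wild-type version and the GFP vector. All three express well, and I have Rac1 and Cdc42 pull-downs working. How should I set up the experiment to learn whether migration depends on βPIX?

The natural first move is to treat the dead fragment as a dominant negative and read any migration change as loss of βPIX function. That could give you the answer backwards. Myosin II suppresses Dbl-family GEFs by binding their DH domains, so your fragment may compete for an inhibitor and increase signaling.

Establish its direction of action first, particularly as published findings disagree.

1. Harvest all three groups at matched expression and at the same time after feeding and wounding.
2. Express active/total GTPase relative to GFP. Assay both GTPases, since fibroblasts may respond through Rac1. A similar rise with both fragments points away from catalysis.
3. Capture native βPIX with an antibody directed outside the DH region. Less accompanying myosin IIB per unit of βPIX supports displacement, although active Cdc42 can also cause that loss.
4. Treat GFP cells with 50 µM blebbistatin for 30–60 minutes to see whether independent GEF release gives the same pattern.

To test whether migration needs βPIX, deplete the protein and rescue with a resistant full-length copy.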